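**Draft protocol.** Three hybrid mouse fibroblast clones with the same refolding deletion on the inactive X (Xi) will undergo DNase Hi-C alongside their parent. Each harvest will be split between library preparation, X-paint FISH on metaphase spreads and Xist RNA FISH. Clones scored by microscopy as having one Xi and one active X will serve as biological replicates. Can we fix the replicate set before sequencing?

**Comments.** Karyotype drift between checking and harvesting would be the usual concern, but one harvest supplies everything.

You are certifying copy number in lines that differ in structure, and whenever structure adds to an abundance score, it can counterfeit a gain. In Hi-C, within-chromosome pairs overstate the Xi, probably through folding, and sometimes more in edited clones. Estimates from those libraries should therefore use only between-chromosome pairs.

That problem requires copy number to be inferred from contacts. Yours comes from counting painted chromosomes, a standard way to get absolute numbers, and each X counts once however it was folded in interphase. Proceed as drafted.

1. Count the painted X chromosomes in each spread.
2. Confirm a single Xist cloud per nucleus.
3. Fix the replicate set from clones with two Xs and one cloud, and sequence them.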